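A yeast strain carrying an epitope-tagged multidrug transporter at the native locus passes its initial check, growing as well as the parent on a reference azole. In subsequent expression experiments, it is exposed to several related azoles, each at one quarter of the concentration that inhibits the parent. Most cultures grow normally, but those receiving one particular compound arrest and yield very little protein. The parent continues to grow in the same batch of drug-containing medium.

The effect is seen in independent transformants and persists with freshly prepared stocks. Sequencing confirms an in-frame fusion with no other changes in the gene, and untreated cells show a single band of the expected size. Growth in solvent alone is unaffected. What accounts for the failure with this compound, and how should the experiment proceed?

The tag has most likely impaired transport of that particular azole. Multidrug pumps handle substrates differently, so a fusion can retain resistance to one while losing it to a close relative. A quarter of the parent's inhibitory concentration could then arrest the tagged strain, with poor protein yield following from the arrest. Correct sequence and band size do not establish full function.

Measure MICs in twofold dilutions for the parent, tagged strain and transporter deletion side by side on every azole you will use. A tagged strain that falls reproducibly below the parent only on the problem compound supports a selective defect. If the deletion barely changes resistance to the reference azole, the original check was uninformative and the fusion may be generally defective, so examine its abundance and plasma membrane localisation. Restoring the untagged allele should rescue growth.

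If the tagged strain stays well above the deletion on every compound, it can still serve for following expression. Run a dose series below its own MIC for each, checking growth and blots, since even a quarter may be too high. Compare any derived mutants with the tagged strain, and report the tag's cost for each drug. Impairment may shift the induction curve, so check transcript levels in the parent if native dose dependence matters.

If the strain approaches the deletion, or you need native activity, move the tag to the other terminus, or try a smaller epitope with a flexible linker. Use marker-free editing to preserve the native promoter and terminator, since tagging cassettes can alter expression. Validate the replacement against every compound. If none passes, measure the untagged protein with an antibody or targeted mass spectrometry.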